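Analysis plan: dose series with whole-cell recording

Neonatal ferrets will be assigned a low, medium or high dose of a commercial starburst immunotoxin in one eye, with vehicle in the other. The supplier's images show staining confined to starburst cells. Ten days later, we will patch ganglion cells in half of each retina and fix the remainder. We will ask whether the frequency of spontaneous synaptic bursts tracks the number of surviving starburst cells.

A graded relationship will not by itself implicate starburst cells, because collateral killing may also rise with dose. Whatever the staining images show, horizontal cells can be lost in similar proportion to the target, with little warning from ganglion cells or photoreceptors. Their dose dependence is not established, so we will count them at every dose.

The fixed halves will be sectioned vertically to expose all layers. At corresponding eccentricities, ChAT will identify starburst cells, Brn3a will identify ganglion cells, and DAPI will provide thickness. Horizontal cells will be distinguished from other calretinin-positive neurons by their morphology and outermost position in the inner nuclear layer.

For each animal and class, we will derive 1 − (treated-eye density / vehicle-eye density) from cells per millimeter, then plot all classes together against dose. Calbindin will provide a second check on apparent horizontal cell death.

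Wherever another population declines substantially, regardless of statistical significance, burst changes will be ascribed to immunotoxin exposure. We will state that the design cannot separate the starburst contribution at those doses.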